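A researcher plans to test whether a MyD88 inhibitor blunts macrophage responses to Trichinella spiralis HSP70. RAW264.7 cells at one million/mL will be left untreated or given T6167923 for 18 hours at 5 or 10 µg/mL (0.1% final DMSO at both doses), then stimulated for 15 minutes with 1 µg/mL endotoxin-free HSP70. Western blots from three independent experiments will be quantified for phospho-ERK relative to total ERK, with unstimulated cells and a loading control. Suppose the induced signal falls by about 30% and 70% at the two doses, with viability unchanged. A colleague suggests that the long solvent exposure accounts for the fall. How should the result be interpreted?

Let's follow a macrophage through the experiment. It spends 18 hours in medium alone, or in 0.1% DMSO with one of two inhibitor doses. It then meets HSP70, and 15 minutes later we capture its early ERK response. The untreated cell never sees solvent, so the colleague has identified a real difference between the groups.

How much could that explain? RAW264.7 cells generally tolerate 0.1% DMSO overnight with little change in signalling. More decisively, cells at both doses experience the same solvent for the same time, yet one group retains 70% of the response and the other 30%. Even if we blame the entire low-dose fall on DMSO, doubling the inhibitor takes the signal from 70 to 30, a further reduction of about 57%. Solvent cannot produce that step.

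We should also ask whether the cell is still fit to respond after its long wait. It may be fairly crowded and its medium partly spent, but the comparison cells have waited just as long and still respond. Viability is unchanged, and normalising to total ERK accounts for differences in the amount of protein recovered. A general decline in the cultures is therefore a poor explanation for the graded fall.

We should read this as dose-dependent inhibition of HSP70-induced ERK phosphorylation by T6167923, consistent with MyD88 contributing to the response. The solvent explanation does not account for the pattern. A 0.1% DMSO control would refine the exact percentages, but it is unlikely to change the conclusion. As with any single inhibitor, the result supports involvement of the intended target without proving that all of the effect runs through it.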